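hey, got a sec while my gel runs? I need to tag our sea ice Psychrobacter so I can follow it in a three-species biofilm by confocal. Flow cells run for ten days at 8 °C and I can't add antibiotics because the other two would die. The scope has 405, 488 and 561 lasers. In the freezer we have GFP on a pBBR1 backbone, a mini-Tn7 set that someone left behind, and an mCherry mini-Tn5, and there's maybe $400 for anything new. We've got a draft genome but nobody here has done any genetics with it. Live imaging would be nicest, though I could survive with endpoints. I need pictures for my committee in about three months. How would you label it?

I'd use the mini-Tn7 with a constitutive GFP. It inserts as a single copy downstream of glmS, usually harmlessly, and stays put without antibiotics. The pBBR1 plasmid could be lost over ten days, and Tn5 may disrupt something you care about.

1. This week, find glmS in your genome and design junction primers. Check that the set includes a fluorescent cargo and a transposase helper such as pTNS2, which needs a pir host. Measure kanamycin and gentamicin MICs, and image all three species unlabelled for autofluorescence.
2. Mix washed recipient, delivery donor and transposase donor equally, adding a pRK2013 helper strain if they can't mobilise. Mate for 24 to 48 hours at 20 to 25 °C, or as warm as your isolate tolerates. DAP-requiring donors such as WM3064 make counterselection easiest; otherwise, select a rifampicin-resistant recipient first.
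3. Run pBBR1 and Tn5 matings alongside. The plasmid can give a quick test of transfer and GFP expression, and Tn5 is your backup. pBBR1 may not replicate in your isolate (this varies between labs and Psychrobacter strains), so if that plate is empty, check the transposon plates before blaming the mating.
4. Select at 15 to 20 °C for a week or so, using the lowest salt your strain likes, since salt weakens both antibiotics. Confirm the insertion by PCR.
5. Check brightness in cells grown at 8 °C, as fluorophores mature slowly in the cold. If they're dim, try a stronger promoter driving sfGFP. Compare growth and biofilm formation with wild type, and check fluorescence after ten days without selection.

Image GFP at 488 and counterstain everything with Hoechst at 405 at the endpoint. Keep the stage cold, because flow cells warm quickly and form bubbles.

If Tn7 fails, take three bright mCherry Tn5 clones, map the insertions and keep one that behaves normally. If you have no tag by week five, spend the money on a Cy3-labelled 16S FISH probe for fixed endpoints, checked against the other two species. Aim to start flow cells by week seven, leaving time for a repeat.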